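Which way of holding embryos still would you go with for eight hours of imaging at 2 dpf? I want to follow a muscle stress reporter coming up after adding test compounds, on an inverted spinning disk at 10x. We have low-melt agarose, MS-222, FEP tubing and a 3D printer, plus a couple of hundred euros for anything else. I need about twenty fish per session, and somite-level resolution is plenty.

I'd embed them in low-melt agarose and leave out the MS-222 during exposure. Muscle stress reporters such as hspb11 often respond to excessive contraction, so anaesthetic can hide the effect of compounds acting through nerve activity. Paralysing them with bungarotoxin or a myosin inhibitor carries the same risk, and at somite resolution you can tolerate some twitching.

- Spend the money on glass-bottom multiwell chambers, so each treatment has its own bath. Four wells of five fish gives you vehicle, a positive control and two test conditions.
- Dechorionate, anaesthetise briefly in 160 mg/l buffered MS-222 and lay them on their sides against the glass in 1.2 to 1.5% agarose cooled to about 30 °C. Keep the layer thin, but run it to the walls so it stays anchored.
- Once it sets, wash three times with E3 over 30 minutes and check that twitching returns.
- Take a baseline, then add compound, counting the agarose in the final volume and matching DMSO at about 0.1%.
- Image at 28 °C with a lid on, every 15 to 20 minutes. Start with 10 µm steps and 50 to 100 ms exposures, with spare depth for drift. Measure projections and drop any blurred stacks.

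A printed stamp for casting narrow agarose slots is better if mounting becomes the bottleneck or you want faster compound access, though awake fish escape more easily. FEP tubing suits light-sheet or much longer imaging, but makes dosing after mounting awkward. I'd use continuous MS-222 only for compounds whose response you've shown it doesn't change.

Before the first real session, run your positive control on free-swimming, embedded, and embedded plus MS-222 fish, each with a vehicle group. That shows whether either restraint costs you signal, and whether eight hours is long enough. If embedding also dampens the response, expose them free in individual wells and anaesthetise a separate group just before each time point.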